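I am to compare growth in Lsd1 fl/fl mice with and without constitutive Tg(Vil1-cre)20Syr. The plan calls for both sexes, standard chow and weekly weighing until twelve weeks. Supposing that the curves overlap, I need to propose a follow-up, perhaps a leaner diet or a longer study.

I would be judging a whole animal while assuming that every targeted cell had changed. Any that hadn't could carry on the work. I remember that a fluorescent reporter misses most activated fibroblasts soon after a mouse heart attack, probably through lag, which blurs comparisons between sorted cells.

My missed cells would be unrecombined crypts. They probably compensate, so I might wrongly call LSD1 unnecessary for growth.

Villin-Cre lines aren't interchangeable. This one can leave 10-40% of the epithelium LSD1-positive in healthy-looking mice, while complete deletion with JAX 021504 can cause poor weight gain and diarrhea. Labs disagree, so I'll first stain all three small intestinal segments and the colon for LSD1. If I find patches, I'll obtain 021504, confirm near-zero escape before expanding, and weigh from two weeks of age.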